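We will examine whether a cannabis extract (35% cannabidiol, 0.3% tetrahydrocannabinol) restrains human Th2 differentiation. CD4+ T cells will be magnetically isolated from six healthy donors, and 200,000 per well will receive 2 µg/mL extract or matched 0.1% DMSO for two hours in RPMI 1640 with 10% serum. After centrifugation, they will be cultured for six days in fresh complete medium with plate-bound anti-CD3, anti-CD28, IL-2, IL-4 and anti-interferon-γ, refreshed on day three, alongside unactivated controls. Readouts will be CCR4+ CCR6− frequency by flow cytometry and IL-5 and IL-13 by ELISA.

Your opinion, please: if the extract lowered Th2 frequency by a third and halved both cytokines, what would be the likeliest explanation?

The extract supplies 0.7 µg/mL cannabidiol, about 2.2 µM, and only about 20 nM tetrahydrocannabinol. Serum proteins bind most of these lipophilic compounds, and some is lost to plastic. Centrifugation removes the medium but leaves a fraction in cell membranes, which can still be present when stimulation begins. Fresh medium and the day-three change then dilute it further.

Cell death could lower both cytokines and, if selective, shift the subset frequency. However, cannabidiol generally needs roughly 10 µM or more, with sustained exposure, to kill many lymphocytes in serum. A two-hour pulse at a fraction of that concentration is unlikely to kill anything like half the cells. Uniform killing would also not directly lower a percentage measured among live cells.

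The surviving cells then activate, divide and secrete. ELISA reflects both cell number and output per cell, while CCR4 reflects activation as well as Th2 identity, including that of memory cells present at isolation. Weaker early activation could therefore contribute substantially to both changes. This would still be a real regulatory effect, although it need not be selective for Th2 cells.

The likeliest explanation is that the extract dampens activation and Th2 polarisation without appreciable killing, probably through cannabidiol acting early, although other constituents could contribute. A viability dye and live-cell counts at harvest would confirm this and show how much of the cytokine decrease reflects reduced expansion. Claiming Th2 selectivity would require a parallel Th1 culture.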